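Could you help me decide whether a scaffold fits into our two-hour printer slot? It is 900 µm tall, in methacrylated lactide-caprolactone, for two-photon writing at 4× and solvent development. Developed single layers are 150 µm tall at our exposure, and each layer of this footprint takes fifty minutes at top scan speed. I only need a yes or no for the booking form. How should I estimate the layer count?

You would be counting the layers of a stack from the height of one, which can mislead when the stack has to survive a solvent. Overlapping layers can still separate, probably because their edges cure weakly. In this system the workable spacing is about a fifth of the single-layer estimate, and extra exposure doesn't widen it.

However, that error can only add layers, so see what the most optimistic count gives. Six layers, just touching, reach 900 µm. At fifty minutes each they need five hours, and you are already scanning as fast as you can. Any tighter spacing overruns the slot by more.

Simple division by the single-layer height is all this decision needs. Put "no" on the form.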